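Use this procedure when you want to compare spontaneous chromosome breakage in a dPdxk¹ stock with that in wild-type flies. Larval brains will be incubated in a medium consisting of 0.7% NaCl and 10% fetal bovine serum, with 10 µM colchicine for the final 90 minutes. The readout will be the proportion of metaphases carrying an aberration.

1. Read the medium recipe, because arrest in this pyridoxal kinase mutant depends on it. With 1% glucose added, about two fifths of mitotic cells keep spindles despite colchicine, which calls for tubulin staining and possibly tyrosine.
2. Use the standard treatment here. This recipe has no added glucose, so both genotypes lose their spindles and tyrosine is unnecessary.
3. Fix and squash both sets alike so that spread quality is comparable.
4. Code the slides to keep scoring blind, then compare the proportions of aberrant metaphases as usual.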